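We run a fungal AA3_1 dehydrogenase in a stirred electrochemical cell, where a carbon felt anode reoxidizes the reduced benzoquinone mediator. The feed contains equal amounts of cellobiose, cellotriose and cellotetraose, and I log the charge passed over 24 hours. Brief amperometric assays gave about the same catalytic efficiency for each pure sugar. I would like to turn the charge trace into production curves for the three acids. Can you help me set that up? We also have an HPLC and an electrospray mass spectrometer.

Charge reports only total oxidation, and your efficiencies do not justify dividing it by three. In a mixture, longer chains can be favored more than individual assays suggest. The evidence is limited to one enzyme and the cause is unknown, so measure the split in your own cell.

1. Run each sugar alone and all three together, in triplicate, with the anode operating. Start with 5 mM of each sugar and 0.2 mM benzoquinone in your working electrolyte.
2. Use about 1 mU of dehydrogenase per micromole of reducing ends, which triples the dose for the mixture. Make sure mediator regeneration keeps pace.
3. Withdraw and quench samples at 1, 3, 7 and 24 hours, adjusting after a pilot. Partly converted mixture samples matter most, because completion erases the differences.
4. Quantify all six compounds by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Prepare acid standards by complete oxidation with an oligosaccharide oxidase plus catalase.
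5. For quick screening, use negative-mode electrospray with ammonium chloride. Each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Estimate conversion from peak heights as acid/(acid + sugar), and calibrate against chromatography, since this can read substantially high.
6. Confirm that sugar plus acid stays constant at each chain length. Contaminating hydrolases can make long chains appear preferred.
7. From the fractional conversions f, calculate ln(1 − fA)/ln(1 − fB) for each pair. Compare it with the kcat/KM ratio, allowing for uncertainty in both. Simple competition keeps it constant, so if it drifts, repeat with added product acids.

Draw your production curves from the measured acids, and use the charge to check their sum.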